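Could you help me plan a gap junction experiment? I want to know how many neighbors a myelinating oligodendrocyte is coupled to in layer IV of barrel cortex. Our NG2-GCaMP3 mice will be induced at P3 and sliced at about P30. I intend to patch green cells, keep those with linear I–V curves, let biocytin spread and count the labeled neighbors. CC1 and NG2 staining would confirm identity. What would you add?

Each network you map will start from a cell bright enough to catch your eye. In one NG2-GCaMP3 line, and perhaps others, cells picked that way at your age, site and induction time lack myelin basic protein (MBP), despite linear curves and CC1+/NG2− staining. They are most likely still differentiating, so your plan could credit their coupling to the wrong stage.

1. Before recording, stain spare fixed sections of matching age, region and induction for GFP (to reveal GCaMP3), CC1 and MBP. Look for GFP+/CC1+ cells with processes that join MBP+ sheaths.
2. Patch with 5 mM biocytin. Photograph the pipette position so that you can distinguish the recorded cell from its filled neighbors.
3. Fix the slices, then permeabilize overnight in 1% Triton X-100 with 10% goat serum.
4. Incubate for four nights in that solution with anti-MBP at 1:100. Keep CC1 and NG2 in your staining plan.
5. Wash, and apply secondary antibodies and fluorescent streptavidin for two days at 4 °C.
6. Collect confocal stacks in 0.3 µm steps and trace the recorded cell's own processes. Only MBP+ sheaths on those processes make it myelinating, so take care not to count a coupled neighbor's sheaths. Accept a negative only where myelin at the same depth has stained.

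Allow about a week for the staining, which means you won't know the stage while at the rig.

If your patched cells lack MBP, let the spare sections guide you. Plenty of labeled cells with sheaths would mean that your selection misses them, and I would first try a reporter verified to remain bright in mature cells. If they are scarce, try a label for myelinating cells that doesn't depend on this line.

Start with the sections and a few fills, and describe your maps as coupling of putative differentiating oligodendrocytes, targeted by live fluorescence.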